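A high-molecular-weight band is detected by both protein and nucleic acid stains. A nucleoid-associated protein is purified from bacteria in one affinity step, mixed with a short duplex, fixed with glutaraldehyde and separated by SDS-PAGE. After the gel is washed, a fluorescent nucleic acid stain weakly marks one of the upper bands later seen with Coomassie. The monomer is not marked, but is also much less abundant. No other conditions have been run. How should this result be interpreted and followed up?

The band may be a protein-DNA complex, but this result does not establish that. Although glutaraldehyde reacts poorly with duplex DNA, a mildly fixed oligomer such as p53 can carry a short duplex through SDS-PAGE, and this protein might too. However, the band could easily be a protein oligomer that takes up a little stain or carries bacterial nucleic acid, which commonly survives one affinity step. The unmarked monomer is not a useful control because it contains much less protein.

The quickest test is one gel with protein alone, duplex alone and the mixture, each with and without fixation, keeping protein loads equal. Leave samples unheated and run the gel cold as a precaution against losing DNA. Include fixed BSA at a similar band intensity, and image before Coomassie staining. Equal signal without the duplex indicates background staining or host nucleic acid, with a marked BSA band favouring the former. An A260/A280 well above 0.6, or loss of signal after nuclease treatment before fixation, favours contamination. In that case, repurify with nuclease, a 1 M NaCl wash and a heparin step.

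If the signal depends on the duplex, confirm it with a Cy5-labelled version and scan the unstained gel. A fluorescent upper band that requires both protein and fixative, and weakens with excess unlabelled duplex, shows that the added DNA is present, whether covalently attached or trapped. A negative result would not exclude binding, since this protein may release its DNA in SDS, and a native gel shift is then the better test.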